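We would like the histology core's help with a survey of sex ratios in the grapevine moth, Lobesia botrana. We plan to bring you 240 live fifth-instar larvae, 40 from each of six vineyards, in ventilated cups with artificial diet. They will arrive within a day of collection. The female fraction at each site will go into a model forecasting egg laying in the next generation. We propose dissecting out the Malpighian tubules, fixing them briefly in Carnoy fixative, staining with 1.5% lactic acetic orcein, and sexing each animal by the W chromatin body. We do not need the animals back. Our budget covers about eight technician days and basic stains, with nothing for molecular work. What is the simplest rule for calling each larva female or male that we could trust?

The proposed rule would be female if the nuclei contain a W body and male if they don't, so let's consider what could break it. Females are normally WZ, and polyploid tubule nuclei can gather their many W copies into a conspicuous spot. But how compact that spot is varies among moths, sometimes between populations, and a poor preparation also reads as male. We would risk undercounting females, perhaps unevenly across vineyards, unless we checked the stain against independently sexed animals.

We also have 240 / 8 = 30 larvae to dissect, fix, stain and score per day, which is feasible but leaves little room for repeats.

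Before we even reach the tubules, though, we will have opened a fresh final-instar caterpillar, and its gonads will be in front of us. By this stage, male tortricids have two conspicuous, oval or kidney-shaped testes lying dorsally around the fifth abdominal segment. Ovaries are much smaller, paler and more slender. That gives us the sex directly, before any staining.

Could we just look through the skin? Sometimes, but pigment and fat may hide the testes, and we don't need the animals alive. Could the gonads be too immature or decayed? Live fifth instars largely settle both worries. Parasitoids might stunt the testes in some field larvae, however, so failing to find testes shouldn't by itself mean female.

So we would open each larva under a stereomicroscope and call it male if it has paired testes, and female if it has the small ovaries instead. We can be fairly confident that this will resolve nearly all of them well within budget, without routine staining. We should compare the first twenty or so with orcein preparations to check our eye, and record damaged or ambiguous animals as unsexed for each vineyard rather than forcing a call.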